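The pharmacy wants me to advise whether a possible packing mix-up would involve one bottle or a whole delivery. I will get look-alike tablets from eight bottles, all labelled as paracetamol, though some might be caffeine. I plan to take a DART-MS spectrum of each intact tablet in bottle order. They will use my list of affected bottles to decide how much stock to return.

My advice depends on each caffeine signal belonging to the tablet in front of the inlet. If I present them bare, one could crack and leave carryover comparable to its own signal. Later tablets would then seem to contain caffeine too, and a single wrong bottle could look like a widespread packing fault.

I'll therefore give each tablet its own cone, made by folding a 7 cm round of 80 g/m² filter paper twice. With the tablet down in the tip, the top clamped and the tip on the gas axis, I avoid visible heat damage and contamination. Losing some signal-to-noise is a fair price. I'll acquire for 30 seconds at 300 °C with the grid at 350 V.

Empty cones go before and after each tablet, and I'll look over the tablet and interface. Any carryover, residue or scorching means cleaning and repeating, with less heat as my first adjustment. Tablets showing neither drug go to LC-MS/MS. If caffeine appears between clean blanks for just one bottle, I'll flag that bottle for return. If it appears for several, I'll recommend returning the delivery.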